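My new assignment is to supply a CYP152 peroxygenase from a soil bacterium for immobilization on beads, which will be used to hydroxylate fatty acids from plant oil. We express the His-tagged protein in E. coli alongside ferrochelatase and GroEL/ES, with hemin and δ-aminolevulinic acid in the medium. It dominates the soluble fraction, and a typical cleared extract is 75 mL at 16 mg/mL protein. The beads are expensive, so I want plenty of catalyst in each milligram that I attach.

I should add hemin to the cleared extract and wait 16 hours before it touches the nickel resin. At 0.02 mg per mg of total protein, my usual extract needs 0.02 × 16 × 75, or 24 mg.

My reason is that feeding the culture does not guarantee a cofactor in every molecule. At this expression level, perhaps half could lack heme, and immediate purification would have me covering costly beads with inactive protein. Much of it can still take up heme in the extract, which should bring the loaded fraction to around three quarters and give me about 50% more holoenzyme.

I will keep the mixture cold, dark and gently moving as a matter of good practice. Next morning I will centrifuge it, then use Ni-NTA and desalting to purify the enzyme and clear surplus hemin.

I cannot assume that every homolog responds equally, so I will carry an untreated sample through and compare occupancy and total activity. Pyridine hemochromagen and Bradford assays will give heme per enzyme. Since stray hemin also counts, I will check turnover per heme and the fatty acid shift toward 390 nm before committing any beads.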